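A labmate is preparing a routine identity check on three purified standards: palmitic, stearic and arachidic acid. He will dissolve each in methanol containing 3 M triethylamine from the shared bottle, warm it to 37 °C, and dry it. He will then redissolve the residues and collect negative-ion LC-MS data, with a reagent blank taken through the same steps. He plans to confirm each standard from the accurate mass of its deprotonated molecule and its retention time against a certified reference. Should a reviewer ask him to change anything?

His procedure can stand. Concentrated triethylamine deserves a second look when the analyte is a peptide, because trace acetaldehyde in the reagent condenses with peptides and adds 26.016 Da. That happens even with a new or distilled bottle, and the product survives drying. For peptides, a reviewer would ask for a search for that shift and a control in a non-amine base.

The condensation needs an aldehyde-reactive group, such as a peptide's free N-terminal amine. These three standards are saturated fatty acids, each with only a hydrocarbon chain and a carboxyl group. They have nothing that would form this adduct, however much the base outnumbers them. Pretreating the reagent or adding a second base would therefore gain him nothing.

He should compare the accurate masses and retention times with the references in the usual way. The blank he has already planned is useful, since palmitic and stearic acid are common laboratory background. If each standard matches its reference and stands well above the blank, he should accept its identity.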